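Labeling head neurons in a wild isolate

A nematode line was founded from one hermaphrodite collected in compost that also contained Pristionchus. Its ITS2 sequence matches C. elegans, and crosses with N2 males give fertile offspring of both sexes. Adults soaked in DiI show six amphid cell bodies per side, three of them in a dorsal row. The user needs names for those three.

Apply the standard labels, which are ASK, ADL and ASI from nose to tail. These labels can mislead in a different species, such as Pristionchus pacificus, where another combination of neurons fills to produce a similar row. Here, the sequence and fertile crosses establish that the isolate is C. elegans, and its adults show the normal staining pattern. Select a worm lying on its side, find the dorsal edge and name the three cells in order, one side at a time. No remapping is needed.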